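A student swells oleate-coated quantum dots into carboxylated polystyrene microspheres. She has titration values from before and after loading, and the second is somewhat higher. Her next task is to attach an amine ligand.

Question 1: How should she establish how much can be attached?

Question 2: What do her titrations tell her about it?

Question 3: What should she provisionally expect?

Answer 1: Measure coupling on the loaded beads themselves. Attach a saturating amount of a pyridyl disulfide amine using EDC/sulfo-NHS, wash, and cleave with TCEP. Read the bead-free supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹), then divide the amount released by bead mass.

Answer 2: They cannot show that capacity survived. Dots accumulate at the surface, probably covering carboxyls, while their oleate apparently adds groups accessible only to protons.

Answer 3: She should allow for about a third of dot-free capacity, a rough guide that her own measurement will replace.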